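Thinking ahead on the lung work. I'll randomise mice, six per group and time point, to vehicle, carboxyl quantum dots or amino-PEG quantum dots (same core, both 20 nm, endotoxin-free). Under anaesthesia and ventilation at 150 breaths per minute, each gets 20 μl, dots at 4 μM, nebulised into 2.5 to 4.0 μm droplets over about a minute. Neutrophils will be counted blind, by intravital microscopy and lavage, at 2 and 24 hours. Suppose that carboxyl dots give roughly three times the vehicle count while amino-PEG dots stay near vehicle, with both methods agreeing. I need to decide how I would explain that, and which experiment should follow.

Your 20 μl at 4 μM contains 80 pmol, or about 5 × 10^13 dots. A 3 μm droplet holds roughly 30,000 of them, and you generate around a billion droplets over 150 breaths. Even if only a few percent deposit, that averages several droplets or more per alveolus and roughly a million dots per alveolar macrophage. Neither preparation should be too scarce for cells to encounter.

The first risk is unequal delivery. Deposition is governed by the droplets and ventilation, which you have matched, and the coating should hardly affect either. Amino-PEG dots would need a severalfold selective loss in the apparatus to look inactive, which is unlikely for a well-dispersed PEG-coated particle.

The second is that PEG merely delays the response. Your 2 and 24 hour measurements cover both early recruitment and its usual later accumulation, so an equally large acute response is unlikely to pass unseen, although later effects remain open. Agreement between imaging and lavage also supports real entry into the airspace.

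I would explain the result as an effect of surface chemistry. Most likely, carboxyl dots adsorb lining-fluid proteins and engage macrophage receptors, prompting uptake and neutrophil-attracting signals, while PEG limits those interactions. Charge and PEG both differ here, so you cannot yet assign the effect to either alone.

Next, compare alveolar macrophage uptake over the first hour or two by imaging and flow cytometry, correcting for each dot's brightness and the deposited lung dose, and measure lavage CXCL1, CXCL2 and TNF-α. Include carboxyl-PEG dots to help separate shielding from terminal charge. I would expect greater uptake of the unshielded carboxyl dots before neutrophils arrive. If that holds, blocking uptake would test whether it drives recruitment.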